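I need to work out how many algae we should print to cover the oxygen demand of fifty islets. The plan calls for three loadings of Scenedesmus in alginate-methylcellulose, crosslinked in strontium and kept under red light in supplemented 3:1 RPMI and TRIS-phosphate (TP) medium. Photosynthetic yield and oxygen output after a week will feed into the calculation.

My estimate depends on how the prints leave the strontium. Put directly into the RPMI blend, they will look fine, fail to grow, and lose detectable photosynthesis within four days. I would be sizing an oxygen supply from inactive algae.

A soak in TP prevents that. Rinsing for 30 seconds leaves only around a fifth of normal yield, which would also spoil my estimate. As soon as the crosslinker comes off, I'll submerge every print in TP for five timed minutes, switch to the blend, and calculate the loading from day-seven output.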